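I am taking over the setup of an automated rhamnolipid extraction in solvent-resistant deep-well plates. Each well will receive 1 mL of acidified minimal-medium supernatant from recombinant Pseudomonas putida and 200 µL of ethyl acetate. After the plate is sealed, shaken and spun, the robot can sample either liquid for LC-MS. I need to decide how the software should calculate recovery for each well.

Rhamnolipid that leaves the water does not all reach the clear solvent. For this kind of supernatant and ratio, a third to three quarters goes missing even though the water is almost stripped. I should expect that in plates too, so sampling only the bottom layer would flatter every well.

I will use pH 3, which lessens the interphase without ending the loss, and keep the plates with that middle layer. I will have the software multiply clear-solvent concentration by measured solvent volume and divide by each well's starting mass.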